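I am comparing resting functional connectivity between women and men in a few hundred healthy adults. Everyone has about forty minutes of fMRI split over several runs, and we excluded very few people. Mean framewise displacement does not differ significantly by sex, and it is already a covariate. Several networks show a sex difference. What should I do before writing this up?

A quick write-up would claim that motion has been ruled out, when you have compared only its average. Groups with similar averages can differ in how abrupt, rapid or persistent their movements are. Evidence for such sex differences is exploratory, so look in your own sample.

From every displacement trace, calculate the mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, and three Hurst indices (wfbmesti). Use maximal overlap wavelets to get the proportion of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to variance at 0.005–0.01 Hz. Average per person, standardize, and derive principal components, confirming the loadings in split halves. Compare the sexes on components and features.

Above all, test your adjustment. Remove five components from connectivity by regression, and ask whether the features still predict what remains, using partial least squares with permutations. Increase the number until they cannot.

Show the sex effect with those covariates alongside your current result. Note that adjustment may absorb real differences and leaves breathing and global signal explanations open.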